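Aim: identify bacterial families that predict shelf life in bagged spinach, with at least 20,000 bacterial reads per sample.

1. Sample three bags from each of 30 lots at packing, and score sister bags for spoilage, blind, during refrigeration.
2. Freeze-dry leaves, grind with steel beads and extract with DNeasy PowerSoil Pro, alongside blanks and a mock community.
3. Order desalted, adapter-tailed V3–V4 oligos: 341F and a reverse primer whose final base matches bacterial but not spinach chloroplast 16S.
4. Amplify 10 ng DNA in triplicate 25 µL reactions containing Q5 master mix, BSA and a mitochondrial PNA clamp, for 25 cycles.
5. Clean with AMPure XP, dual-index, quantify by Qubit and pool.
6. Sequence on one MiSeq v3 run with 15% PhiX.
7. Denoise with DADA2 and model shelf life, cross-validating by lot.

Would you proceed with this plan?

Grinding whole spinach leaves releases an enormous number of chloroplast genomes alongside comparatively few bacterial ones. The mitochondrial clamp addresses one source of host sequence, but chloroplast exclusion rests entirely on a single mismatched base at the reverse primer's 3′ end. What matters is whether that base survives in the reaction.

When the primer anneals to chloroplast DNA, its last nucleotide remains unpaired. A polymerase without proofreading would tend to stall there. Q5, however, has a 3′ to 5′ exonuclease that removes just such nucleotides, and ordinary desalted oligos have no protection against it. The trimmed primer pairs properly and is extended, and the same repair can occur in every cycle. Chloroplast DNA would then amplify almost as readily as bacterial DNA, although results differ between labs on how far proofreading undoes this kind of discrimination.

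Sequencing depth is unlikely to compensate. As a rough estimate, 15 to 20 million usable read pairs across 90 samples and controls gives 150,000 to 200,000 each. If chloroplasts took 95 percent, which is plausible for freshly packed leaves, only about 10,000 or fewer would be bacterial. The cleanest lots would fare worst, potentially linking data quality to shelf life. Neither the blanks nor a purely bacterial mock community would warn of this, and filtering afterward cannot restore lost depth.

Other concerns are less persuasive. Freeze-drying kills some bacteria but largely preserves their DNA, and the mock community should reveal serious lysis bias. The extraction chemistry and BSA address plant inhibitors, while 15 percent PhiX should supply adequate base diversity. Sampling at packing also captures the community at the right moment for prediction.

I would proceed only after one change, because I am quite confident that chloroplast reads would otherwise threaten the target. Order the reverse primer with phosphorothioate linkages at its last three or so 3′ bonds, so that Q5 cannot readily remove the discriminating base. As a precaution, sequence a few real spinach extracts first to confirm that the bacterial fraction is sufficient.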